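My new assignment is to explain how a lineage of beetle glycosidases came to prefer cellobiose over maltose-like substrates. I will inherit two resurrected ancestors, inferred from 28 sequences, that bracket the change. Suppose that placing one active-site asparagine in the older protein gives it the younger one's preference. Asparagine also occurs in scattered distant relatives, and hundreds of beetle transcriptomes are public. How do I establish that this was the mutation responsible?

I should map this site across all available homologs before calling asparagine anything more than sufficient. My assay shows what it can do, but not when it arrived.

In plant methyltransferases, a recurring residue can reproduce a shift yet fall off that branch under denser sampling, with the shift itself intact. Sparse sampling probably merges later independent gains, although alignment, tree or model differences could also be responsible. For beetles this is only a risk, but checking costs just hours to days of computing.

I will add the homologs, transcriptomes included, and rerun the pipeline unchanged. I will read the site's posterior probabilities at both ancestors and count its independent origins. Then I will repeat with the original 28 and a few random subsets, to see whether placement follows sampling, and try another plausible tree or model.

If asparagine stays on the branch with one origin, I will report a likely historical cause. If it moves later, I will call it sufficient and test candidates from the re-estimated ancestors. If it wanders between analyses, I will report its timing as unresolved.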